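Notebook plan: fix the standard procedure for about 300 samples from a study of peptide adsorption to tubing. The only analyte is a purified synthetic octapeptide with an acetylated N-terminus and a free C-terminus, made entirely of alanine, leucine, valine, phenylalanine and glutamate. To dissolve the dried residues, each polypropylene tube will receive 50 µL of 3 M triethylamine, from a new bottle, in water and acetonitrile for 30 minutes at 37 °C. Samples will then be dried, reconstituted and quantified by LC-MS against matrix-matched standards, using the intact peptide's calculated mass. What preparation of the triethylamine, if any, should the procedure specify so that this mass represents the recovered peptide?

Each tube gets 150 µmol of triethylamine, or about 15 mg, against what is probably nanomoles of peptide or less. An impurity at only 0.01% would amount to roughly 15 nmol, so we cannot dismiss contaminants by quantity, even in a new bottle. What matters is whether this peptide offers them anything to react with.

Aldehydes from amine oxidation would attack a free N-terminus or lysine, but our terminus is acetylated and there is no lysine. Traces of peroxide or amine oxide would be a concern for methionine, cysteine or tryptophan, all of which are absent, and phenylalanine is resistant under such mild conditions. Any diethylamine will simply form salts with the glutamates and the C-terminus, because making an amide requires activation of the carboxyl group. Distilling the reagent would therefore remove impurities that have no credible route to changing our mass.

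The base itself will bring the solution to around pH 12, but 30 minutes at 37 °C is far too mild for appreciable hydrolysis of the backbone or the acetyl group. We have no asparagine or glutamine to deamidate and no serine or threonine to undergo elimination. Acetylation also blocks N-terminal pyroglutamate formation. Epimerization should be negligible and would leave the mass unchanged. Meanwhile, deprotonating the carboxyl groups should help dissolve an otherwise hydrophobic sequence.

Triethylamine boils near 89 °C, so drying removes nearly all of it. What stays as a counterion exchanges away during chromatography, and any remaining effect on ionization is shared by the matrix-matched standards.

We should specify triethylamine as supplied from the new bottle, diluted to 3 M in the water and acetonitrile, with no purification or pretreatment. I am confident that the calculated intact mass will represent the recovered peptide, and we can fix the procedure as written for all 300 samples.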